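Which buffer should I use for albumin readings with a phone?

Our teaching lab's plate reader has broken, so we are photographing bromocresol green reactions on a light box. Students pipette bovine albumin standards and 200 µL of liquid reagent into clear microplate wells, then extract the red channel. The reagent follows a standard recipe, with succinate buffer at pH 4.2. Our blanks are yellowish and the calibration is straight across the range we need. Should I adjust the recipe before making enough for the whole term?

Best answer: The usual approach is to copy an established solution recipe, acidic enough to keep the blank pale. Its flaw appears when the dye and buffer are dried on filter paper. There, the conventional pH can cost half to two thirds of the slope. The reason is unsettled, although a rewetted spot need not have the pH of its stock buffer. For bromocresol green on paper, you would start near pH 5 with 10 mM citrate and tune from there.

Your reaction, however, takes place in liquid reagent in a well. That is the setting for which the recipe was designed, and using a camera does not change the chemistry. Keep pH 4.2 and the stated buffer strength.

Make up the batch and check its pH with a meter. Include a blank and replicate standards on each plate, fix the exposure and white balance, and photograph at the time your recipe specifies. Read unknowns from that plate's calibration, diluting any that exceed the top standard.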